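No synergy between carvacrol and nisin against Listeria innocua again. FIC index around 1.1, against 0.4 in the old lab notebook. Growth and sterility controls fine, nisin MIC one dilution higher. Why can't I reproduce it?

My best bet is a difference in reagents or conditions from the old work, though these details don't identify which. A one-dilution MIC shift is normal variation, so it doesn't by itself implicate the nisin.

I'd check carvacrol first, because it evaporates and disperses poorly, and synergy can depend on a narrow range just below its MIC. Prepare it fresh in ethanol or DMSO, keep final solvent at or below 1% throughout, and seal the plate, since vapour reaches neighbouring wells.

Make fresh nisin too, in 0.02 M HCl using low-binding tubes. Check whether the notebook means pure nisin or commercial powder, typically 2.5% nisin. Then match the strain, broth, pH, temperature, order of addition and reading time. Nisin is more stable in acid, so pH matters.

Also recalculate the old index from the raw wells. Reporting the lowest FIC versus the mean, or overestimating the single-agent MICs, could explain much of the gap.

Run old and fresh stocks in parallel checkerboards at about 5 × 10⁵ CFU/mL, with both MICs on each plate. If three independent runs stay near 1, try a 24-hour time-kill at quarter and half MIC, which can reveal killing that regrowth hides. Without a 2-log advantage over the better single agent, report no synergy under your conditions.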